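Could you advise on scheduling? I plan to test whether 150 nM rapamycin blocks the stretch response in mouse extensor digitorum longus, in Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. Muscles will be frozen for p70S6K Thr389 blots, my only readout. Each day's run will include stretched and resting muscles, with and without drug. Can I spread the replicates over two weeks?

Day-to-day drift won't confound this, because every run contains all four groups.

A stimulated tissue in a minimal bath does make me pause, since shortages can limit what cells manufacture while other activity continues. Ammonia-oxidising archaea, for instance, can stop multiplying but keep making nitrite, probably for want of pyruvate. In your buffer, stretch can activate mTOR without detectably increasing protein synthesis, so measuring synthesis calls for high-glucose DMEM, whatever the blots show.

That trap requires a conclusion about protein production, however, and yours concerns phosphorylation alone, for which supplemented buffer is adequate. Keep your buffer and book the two weeks. Compare stretched with resting muscles within each drug condition, and treat day as a block.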